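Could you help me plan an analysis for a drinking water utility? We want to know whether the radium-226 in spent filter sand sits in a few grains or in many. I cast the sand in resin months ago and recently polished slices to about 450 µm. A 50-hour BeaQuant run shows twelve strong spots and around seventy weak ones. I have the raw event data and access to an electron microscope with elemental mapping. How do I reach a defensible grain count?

Your answer depends on those seventy weak spots, and at 450 µm some could be surface air pockets. These produce false signals, probably through electrical discharge. They move with the slice and can resemble grains spectrally, while a brightness cutoff can both lose real grains and admit artifacts. Start with the timing data you already have.

First, export the timestamps for every spot, including the strong twelve. Make 25 two-hour bins and plot the fraction of each spot's total in each bin. Keep the opening hours, since they are the most revealing.

Second, sort the curves, which is the step that matters most. Your radium should be steady. Pockets usually gain counts over about 4–10 hours and then hold level. Dust and electronic faults usually start strong and subside. Artifacts may also jump irregularly. A short-lived nuclide would fall exponentially at the rate set by its half-life.

Third, test whether the variation exceeds noise. Compute χ² = Σ(n − m)²/m, with n the raw count per bin and m the mean. Compare it with a chi-square distribution with 24 degrees of freedom. If m is five or less, merge bins until it exceeds five and use the new bin number minus one. A flat curve with few events settles nothing.

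Fourth, lay the activity map over an electron micrograph. A climbing signal on a bubble or pit is very likely false. Where doubt persists, polish below 100 µm, blow off dust, and measure again, accepting that some real grains will be ground away.

Fifth, map elements at the steady spots to identify the host grains. Do not reject a spot for lacking a match, because autoradiography can be far more sensitive.

Finally, give the utility separate totals for steady sources, probable artifacts, and unresolved spots, with the slice thickness. Explain that alphas escape only from the top few tens of micrometers, so deeper grains can be missed.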